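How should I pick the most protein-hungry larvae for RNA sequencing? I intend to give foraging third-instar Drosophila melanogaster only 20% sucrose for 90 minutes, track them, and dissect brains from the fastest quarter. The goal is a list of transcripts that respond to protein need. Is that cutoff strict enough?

A stricter cutoff won't help, because the speed probably reflects thirst. These larvae drink about double the usual amount, and plain water restores roughly normal crawling without protein.

Before sequencing, divide one treated batch between water and fresh 20% sucrose for 15 minutes, rinsing identically, and track them alongside equally handled fed larvae. Slowing only on water implicates water balance or sugar load, whereas slowing in both suggests handling or time. Measure drinking and yeast intake in separate dye assays too.

Use yeast intake to establish protein appetite, and drop speed as your selection rule.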